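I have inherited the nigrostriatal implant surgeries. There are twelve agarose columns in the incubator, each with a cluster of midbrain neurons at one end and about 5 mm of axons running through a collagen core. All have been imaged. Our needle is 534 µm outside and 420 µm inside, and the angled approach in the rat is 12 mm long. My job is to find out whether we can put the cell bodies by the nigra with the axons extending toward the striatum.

Backing the needle off a stationary plunger takes care of release, but what happens during the 12 mm before that? Brain can enter this bore and pack the neurons and axons toward the plunger. Seating the column flush won't rescue it, because then the column itself takes the force. I need a tip that stays shut until it arrives.

I'll make sheaths from polyurethane tubing, 559 µm inside and 686 µm outside. A 20 mm piece leaves something to grab above the skull, and I must have bare shaft above it so it can slide. I'll close one end in an electric bag sealer, trim the seal to 0.5 mm, and cut through the seal three times parallel to the tubing. Those cuts let air escape during fitting and give the tear somewhere to start. Then I'll practise in a gel phantom, adjusting seal and cuts until the end holds going in and gives way to a light tug.

On the day, I'll load the cell body end nearest the tip, fit a sterile sheath, open the dura, and go to full depth. With the needle locked rigidly, I'll lift the sheath with forceps until the tip bursts through. Only then will I raise needle and sheath, while a separate arm keeps the plunger still.

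The first few rats should be euthanised straight away so I can't confuse crushing with degeneration. Thin sections could rip out the core and would miss the full length. I'll take 2 mm slabs containing the entire path, allow about a week per antibody step, clear them, and use the confocal. Against my culture images, I want distinct cell body and axon zones, with axons spanning the lumen. Undamaged agarose isn't enough.

The price is about 65% more track area. The evidence is sparse and qualitative, so my own check matters. Even with good delivery, I should plan for only about half to have full-length axons at a month.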